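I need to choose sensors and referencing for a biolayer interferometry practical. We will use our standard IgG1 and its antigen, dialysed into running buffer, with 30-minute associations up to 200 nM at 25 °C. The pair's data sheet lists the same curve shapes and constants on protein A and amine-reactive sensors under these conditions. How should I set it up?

The usual worry is a jump from mismatched buffers, which dialysis removes. More relevant is that a captured layer can shift when its liquid changes, altering what I measure. Rinsing printed gene-delivery arrays can mix neighbouring spots, possibly for that reason. Some antibodies leave protein A faster with antigen bound, so a buffer reference undercorrects and the curve flattens early.

That distortion requires a susceptible antibody–antigen pair, and would make capture disagree with covalent attachment. For this pair they agree, at my concentrations and times, so ordinary referencing applies.

I'll load protein A sensors equally, keep one in buffer, subtract its trace and have the class fit the curves normally.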